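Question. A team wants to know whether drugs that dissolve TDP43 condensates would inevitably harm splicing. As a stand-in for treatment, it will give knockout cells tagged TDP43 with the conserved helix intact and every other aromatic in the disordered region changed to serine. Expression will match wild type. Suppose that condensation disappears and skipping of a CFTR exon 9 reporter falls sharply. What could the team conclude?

Model answer. One broad alteration is being treated as the removal of one property. Because a molecule's activities often share parts, such an alteration can disable several, and the intended one then takes all the blame. In phospholipase D1, replacing one serine with alanine to prevent its phosphorylation reportedly also abolishes resting activity, for unknown reasons, making phosphorylation seem more important than it is.

Here the intended loss is condensation, but the substitution also removes whatever else the aromatics do. The team could conclude that some of those residues matter for skipping. Blaming condensation would overstate the risk and might end a useful drug programme.

Keeping the helix does not protect splicing. Two tryptophans in its disordered flank support exon skipping by an unknown route, although droplets form without them. The team should change only the phenylalanines of the C-terminal disordered segments to serine, keeping the tryptophans, tyrosine and helix. This blocks condensation and largely preserves skipping. They should confirm both properties at matched expression, beside wild type and a disordered-domain deletion, and base their judgement on this narrower mutant.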